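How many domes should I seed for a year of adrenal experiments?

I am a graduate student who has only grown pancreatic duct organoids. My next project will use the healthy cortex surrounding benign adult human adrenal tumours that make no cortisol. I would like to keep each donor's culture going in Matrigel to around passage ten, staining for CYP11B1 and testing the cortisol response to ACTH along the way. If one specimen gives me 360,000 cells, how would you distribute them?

Best answer: Put them in twelve matrix-free wells, at 30,000 cells each. Domes work for your ducts, but embedded adult human adrenocortical cells take on adherent growth, and the majority disappear when you passage. Left floating, they gather into organoids that you can split. These are mainly NR5A1-positive, CYP11B1-positive cortical cells, and ACTH increases their cortisol secretion.

To keep them floating, treat a 24-well plate with 1.6% Pluronic F-127 in PBS for two hours at room temperature, followed by two PBS rinses. Add your filtered collagenase digest in an advanced DMEM/F-12 organoid medium with R-spondin1, WNT3A, EGF, FGF2, FGF7 and FGF10. Early growth needs the WNT3A and EGF, while the FGFs maintain the organoids' structure. Refresh the medium every third day, for up to ten days.

Drop the passage-ten target too, because expansion is fast until roughly the third passage and then falls off sharply. Count at every split, and try letting those counts set each donor's ratio and timing. Finish expanding this specimen by passage three, and book further donors to cover the year.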